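# Controlling for heparin in endothelial lipase assays

Heparin can speed the loss of soluble endothelial lipase (EL) activity in conditioned medium at 37°C, with 1 U/ml shortening the half-life by roughly 40%. The same dose blocks inhibition by ANGPTL3. If you treat heparin as neutral or stabilizing and use untreated EL as your baseline, you can blame the extra loss on an inhibitor that is doing nothing.

The cause of the faster decay is unknown. Heparin might act on EL directly, or something in the heparin stock or medium might be responsible.

These effects hold for unpurified human EL from HEK 293T cells, assayed with a fluorogenic substrate and mouse ANGPTL3. They shouldn't be assumed for purified enzyme or other doses, and heparin generally stabilizes the related lipoprotein lipase. For any enzyme, however, the baseline must share the sample's additives and incubation time. In a similar system, include a heparin-only control by default, since it costs just a few wells.

## Procedure

1. Harvest EL with 0.1 U/ml heparin and dilute to 0.008 U/ml in the assay. This avoids the poor yield of a heparin-free harvest and leaves ANGPTL3 inhibition intact. The effect of this carryover on half-life isn't established, so match it across samples.
2. Keep EL cool until you start, because it decays much more slowly at 4°C or 22°C. To test ANGPTL3, preincubate at 37°C for 30 minutes. This costs some activity, but inhibition is markedly weaker at the cooler temperatures.
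3. If you add heparin, run EL alone, with heparin, with inhibitor and with both, all for the same time.
4. Calculate inhibition as 1 − (activity with inhibitor / activity without inhibitor), at matching heparin concentration and time. This accounts for decay but does not restore sensitivity to ANGPTL3.

If your conclusion depends on stability, read EL with vehicle or heparin after 0, 15 and 30 minutes at 37°C. Also add heparin to a 30-minute vehicle aliquot just before reading. A gap that grows only during incubation indicates faster decay. An immediate drop suggests direct inhibition or readout interference, so equalize heparin and try another substrate.

## When the usual approach is right

Heparin is fine as a simple release agent for Western blots, which do not need active enzyme. When all samples share the same heparin concentration and incubation time, the ordinary no-inhibitor control is already correct. Keep that control, and if ANGPTL3 fails to inhibit, retest it on soluble EL at 0.008 U/ml heparin before concluding that it is inactive.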